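Scanning ion-conductance microscopy is meant to measure tiny heights by passing a pipette just above a surface. I've learned that the gap narrows over strongly charged areas, making them look low, so a weakly charged coating on top seems too thick. Measuring between identically charged surfaces removes the error.

My general note is that a reading can combine the quantity I want with another property of the sample, and comparisons go wrong when that property differs.

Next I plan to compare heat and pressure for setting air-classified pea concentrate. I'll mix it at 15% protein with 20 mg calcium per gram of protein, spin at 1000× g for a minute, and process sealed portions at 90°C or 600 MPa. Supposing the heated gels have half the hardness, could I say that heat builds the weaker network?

My compression force is also a composite, so unequal flaws could pass for unequal strength. Hardness matches apparent height, the network matches true thickness, and voids match charge.

Sharing one suspension seems to equalise the air, but it doesn't equalise the voids. Calcium can produce a delicate gel that holds bubbles against the spin. These then coalesce under heat and contract under pressure. That probably handicaps the heated gels, exaggerating any advantage of the pressure-set network.

I can't assume I have matched specimens, as the microscopist can arrange, because degassing before adding calcium is an unvalidated fix. I'll photograph cut sections from both processes and compare storage moduli at 1 rad/s, within the linear range. Similar moduli with holes in the heated gel would implicate defects. A lower modulus in a visibly solid heated gel would make my claim plausible.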